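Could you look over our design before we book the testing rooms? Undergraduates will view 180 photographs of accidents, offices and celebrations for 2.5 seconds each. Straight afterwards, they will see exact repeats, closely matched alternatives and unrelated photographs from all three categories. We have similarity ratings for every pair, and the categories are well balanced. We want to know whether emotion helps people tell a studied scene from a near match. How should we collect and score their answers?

Most people would ask "old or new?" and count rejected near matches, or lures, as successes. But someone who never retrieves the original says "new" just as someone who spots the change does. Balanced similarity cannot separate them.

Offer three answers with standardized instructions: "old" for identical, "similar" for resembling a studied photograph, and "new" for completely new. Then calculate these for each participant and category:

1. Your primary outcome is P(similar | lure) − P(similar | foil), where foils are that category's unrelated photographs.
2. Recognition is P(old | repeat) − P(old | foil).
3. P(new | lure) − P(new | repeat) serves only for comparison with earlier work.

Compare categories on the first score with a repeated-measures ANOVA. Commit to it now, because the first and third can rank emotional and neutral scenes in opposite orders.

Before crediting valence, obtain independent arousal ratings for every photograph, including foils, and compare high- and low-arousal halves within each category at matched valence. Evidence for the reversal is limited, so check both rankings in your own data.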